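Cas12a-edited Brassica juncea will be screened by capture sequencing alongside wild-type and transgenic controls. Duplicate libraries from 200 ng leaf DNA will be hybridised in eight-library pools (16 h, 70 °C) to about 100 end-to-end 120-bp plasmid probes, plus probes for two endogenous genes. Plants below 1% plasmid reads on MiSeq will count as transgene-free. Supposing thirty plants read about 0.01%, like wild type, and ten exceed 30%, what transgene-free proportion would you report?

An integrated plasmid fragment experiences the same treatment as the surrounding genome: it is sheared, ligated, denatured and given 16 hours to find a probe. With a genome of roughly 1 Gb, 200 ng supplies on the order of 100,000 copies of a hemizygous insertion, so ample molecules should survive library losses. At 70 °C, some AT-rich fragments may bind poorly, but an insertion spanning many probes has many chances of retention.

The main concern is whether a single-copy or partial insertion could hide in the background. Plasmid fragments compete for reads with only two endogenous targets and off-target carryover, so one complete copy should give a large signal. As a rough estimate, a remnant covering just one probe would give a hundredth of that signal, or a few tenths of a percent. It could pass the 1% cutoff, but would still stand well above 0.01%. The thirty plants match wild type, so none shows that intermediate pattern. Their trace reads are consistent with slight contamination or index misassignment in pools.

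With the endogenous genes recovered normally, the proportion to report is 30 of 40, or 75%, transgene-free by capture sequencing.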